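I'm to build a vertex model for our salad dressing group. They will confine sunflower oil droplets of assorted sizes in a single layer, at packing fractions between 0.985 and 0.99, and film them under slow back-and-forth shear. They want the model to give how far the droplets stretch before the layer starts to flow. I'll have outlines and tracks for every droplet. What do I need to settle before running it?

The setting to get right is the edge length at which droplets swap neighbors, ℓ = α√((1−φ)/ρ), with φ the packing fraction and ρ the droplets per unit area. Princen's rule waits for the watery junctions to touch, giving α ≈ 2. That would get the trend with packing right but miss the values the group wants. Droplets in such layers seem to swap earlier, though only unmeasured snapshots and an indirect fit suggest it.

So I need measured yielding. For each movie I'll find φ, then plot the share of shear taken up by shape change against elongation along the shear direction. Yield is where that share equals 0.5. I'll adjust α to match those elongations, expecting around 4.

There isn't much room, because simulations start failing at ℓ√ρ = 0.3, which means α = 3 at φ = 0.99. If the fit wants more, I'll stay below that and report the remaining mismatch. I'll hand over α as a calibration, and claim early collapse only if faster imaging shows it.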